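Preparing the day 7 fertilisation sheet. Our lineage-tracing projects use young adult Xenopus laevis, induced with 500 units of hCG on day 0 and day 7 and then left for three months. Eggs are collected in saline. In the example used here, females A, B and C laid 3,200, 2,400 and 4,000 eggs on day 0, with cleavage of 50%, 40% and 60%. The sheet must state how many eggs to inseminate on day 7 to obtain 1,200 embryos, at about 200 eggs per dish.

1. Verify that the ethical approval covers both inductions. Corticosterone climbs higher after a second ovulation than after the first, although it settles by the next cycle.
2. Enter each female's day 0 egg count and cleavage proportion, using a sample of about 200 eggs for the latter. These are the baselines for the forecast.
3. Copy the egg counts unchanged into the day 7 column. It is tempting to mark them down because a week is too short to grow new oocytes, but the ovary already carries all stages and supplies a similar clutch.
4. Multiply each cleavage proportion by 0.65. This entry matters most, because a full-sized second clutch may contain fewer fertilisable eggs. A becomes 0.325, B becomes 0.26 and C becomes 0.39.
5. Share the target among the females and divide each share by her adjusted proportion. For 400 embryos each, inseminate about 1,230 eggs from A, 1,540 from B and 1,030 from C. That is about 19 dishes in all, whereas the day 0 rates would suggest only 12 or 13.
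6. Compare these requirements with the expected clutches. All three fit here. When they do not, recruit additional females, since more dishes cannot help once every egg is in use.
7. Keep the three clutches separate. Individual results swing widely, and one animal may contribute almost nothing.
8. Count divisions at the earliest opportunity and top up from the best clutch, while usable eggs remain.
9. Run eggs from rested females alongside, using that day's sperm. Without them, weak sperm could be mistaken for an effect of the repeat induction.
10. Revise the multiplier after several cycles by dividing mean day 7 cleavage by mean day 0 cleavage. Evidence for the decline is thinner than evidence for equal yield, and 0.65 errs towards caution.

Do not apply this sheet to other species, uninterrupted weekly induction or lifelong use, for which it is untested.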